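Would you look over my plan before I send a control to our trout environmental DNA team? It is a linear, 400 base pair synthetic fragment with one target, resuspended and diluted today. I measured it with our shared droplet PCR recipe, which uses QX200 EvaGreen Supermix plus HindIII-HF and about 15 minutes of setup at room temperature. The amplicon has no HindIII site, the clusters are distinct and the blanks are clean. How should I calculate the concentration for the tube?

Most people would multiply the software's concentration by the dilution factors, and that is right here. Weak HindIII-HF activity in this mix at room temperature matters when supercoiled plasmids need opening or tandem copies need separating. Your fragment is already linear and carries one target, so its count does not depend on cutting. Take the reported copies per microlitre, multiply by the reaction volume divided by the template volume, and then multiply by any earlier dilution factor. Average your replicate wells, label the tube with the value and date, and send it.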